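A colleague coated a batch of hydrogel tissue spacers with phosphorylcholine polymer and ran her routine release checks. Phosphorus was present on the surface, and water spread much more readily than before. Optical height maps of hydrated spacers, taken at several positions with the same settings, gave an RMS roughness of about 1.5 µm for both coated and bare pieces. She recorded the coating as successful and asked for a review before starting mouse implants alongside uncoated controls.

Compare the coated and bare height maps first, because they decide whether the improved wetting is any cause for concern. When a zwitterionic brush grows unchecked from a hydrogel, it can reach micrometres in thickness and leave the surface several times rougher. Such an implant wets beautifully yet can become more heavily encapsulated than an untreated one. The remedy in that case is to remake it with enough sacrificial initiator to hold the chains near ten repeat units.

Her maps show that this roughening has not occurred. The two sets of spacers are equally smooth, and she measured them wet, in several places, under matching conditions. The phosphorus and the easier spreading can therefore be taken at face value, as signs that a hydrophilic coating is present. Nothing here justifies remaking the batch, and even a thick layer is not known to be harmful if it stays smooth.

I would approve her entry and start the implants as planned. Her uncoated controls will show whether the coating actually reduces fibrosis.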